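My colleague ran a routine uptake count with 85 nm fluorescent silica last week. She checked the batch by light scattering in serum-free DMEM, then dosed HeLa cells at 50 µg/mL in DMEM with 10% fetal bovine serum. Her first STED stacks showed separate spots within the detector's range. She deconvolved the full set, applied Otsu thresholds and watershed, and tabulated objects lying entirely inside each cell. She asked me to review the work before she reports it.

The medium that actually touched the cells contained serum. Silica counts can fail after serum-free exposure, when particles that seemed dispersed in a cuvette form micrometre-sized agglomerates on membranes, saturating the detector and defeating segmentation. Here, serum-free DMEM was used only for sizing, and her images of exposed cells already show countable spots. Her standard analysis is appropriate, and nothing needs repeating. She should report the table as planned, as internalised objects per cell under her stated exposure conditions.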